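A hasty reader might conclude that an auditory synapse in certain hybrid mice resists fatigue, since sound barely weakens it. Yet these synapses fire rapidly even in silence. They are probably tired before the sound begins, leaving it little more to do.

Similarly, the growth factor BMP4 can look unhelpful for turning rhinoceros stem cells into germ-cell precursors. It is given in two stages, and some cells do best without the second dose, possibly because the first was enough. In both cases, the supposedly untreated condition may have had the treatment already.

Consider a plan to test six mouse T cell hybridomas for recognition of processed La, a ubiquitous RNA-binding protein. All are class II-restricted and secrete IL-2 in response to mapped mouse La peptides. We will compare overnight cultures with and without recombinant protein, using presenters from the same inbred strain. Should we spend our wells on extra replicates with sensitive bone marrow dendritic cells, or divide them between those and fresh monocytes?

The presenters make the very substance being supplied, and a response that is already under way has less room to grow. Resident La could act like spontaneous firing or the first BMP4 dose, with recombinant La as the sound or the second dose. A hybridoma that recognises naturally processed La might then show little increase, and its epitope would be misfiled as one that processing never produces. Extra replicates would only make that misleading ratio more precise.

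Divide the wells. Dendritic cells may display their own copy of a widespread autoantigen, making a real autoreactive receptor fail a fold-over-background test. The evidence is thin and comes from human Ro60, so for mouse La this is a suspicion. Check it by giving both unloaded and loaded presenters an MHC class II blocker or its isotype, starting at 10 µg/mL, and include hybridomas alone. Keep any hybridoma with a high, blockable unloaded signal, and judge its response to added La on the monocytes only if they prove quieter and can present both its peptide and whole protein, since most fresh mouse monocytes carry little class II.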